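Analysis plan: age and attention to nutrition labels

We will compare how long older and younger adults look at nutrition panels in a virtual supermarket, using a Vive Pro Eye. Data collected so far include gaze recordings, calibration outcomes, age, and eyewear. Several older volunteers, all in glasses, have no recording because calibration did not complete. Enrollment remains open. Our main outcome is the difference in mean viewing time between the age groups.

Before comparing ages, we will reinvite those volunteers, since dropping them would skew the older sample. Frames can press the headset's rubber flaps over its infrared illuminators while leaving the picture intact. We will warm the headset until all lenses stay fog-free, fold the flaps down at each fitting, confirm that they stay there, and recalibrate. Support for these measures is informal, so we will record recoveries. Because glasses still reduce accuracy and precision, which could mimic an age effect, panel regions will accommodate the errors measured in glasses wearers.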